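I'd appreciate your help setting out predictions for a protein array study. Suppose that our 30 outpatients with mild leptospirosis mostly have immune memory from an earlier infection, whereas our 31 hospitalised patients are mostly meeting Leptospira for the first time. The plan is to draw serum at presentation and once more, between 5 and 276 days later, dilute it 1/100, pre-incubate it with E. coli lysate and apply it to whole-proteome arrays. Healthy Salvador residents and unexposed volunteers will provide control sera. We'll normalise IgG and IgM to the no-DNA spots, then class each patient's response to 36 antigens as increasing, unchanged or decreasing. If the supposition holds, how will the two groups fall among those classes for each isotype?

Paired sera show how much of an antibody response develops after presentation. In a first infection, IgM appears towards the end of the first week of illness and IgG follows. Memory cells produce mainly IgG within days of exposure, so after an incubation period of roughly one to two weeks, a recall response should already be well advanced.

If your supposition holds, the hospitalised patients should mostly be classed as increasing for IgG, from low starting signals and across many of the 36 antigens. Their IgM should also increase more often than the outpatients' does, although it may be unchanged or decreasing in those who presented near its peak or were bled again months later.

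The outpatients should mostly be unchanged for IgG, with signals already above those of unexposed volunteers at presentation. Some will show a further boost or a late decline. Their IgM should be mostly low and unchanged.

Could the variable sampling times create this contrast by themselves? That would require a strong imbalance, such as most outpatients being bled again within days. IgG rises over a few weeks and generally persists for months, so most of your interval range should capture a primary rise. Earlier presentation by outpatients would lower their initial IgG, working against the predicted pattern. Timing should mainly blur the IgM classes.

The clearest distinction should be rising IgG in hospitalised patients and already raised, largely stable IgG in outpatients.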